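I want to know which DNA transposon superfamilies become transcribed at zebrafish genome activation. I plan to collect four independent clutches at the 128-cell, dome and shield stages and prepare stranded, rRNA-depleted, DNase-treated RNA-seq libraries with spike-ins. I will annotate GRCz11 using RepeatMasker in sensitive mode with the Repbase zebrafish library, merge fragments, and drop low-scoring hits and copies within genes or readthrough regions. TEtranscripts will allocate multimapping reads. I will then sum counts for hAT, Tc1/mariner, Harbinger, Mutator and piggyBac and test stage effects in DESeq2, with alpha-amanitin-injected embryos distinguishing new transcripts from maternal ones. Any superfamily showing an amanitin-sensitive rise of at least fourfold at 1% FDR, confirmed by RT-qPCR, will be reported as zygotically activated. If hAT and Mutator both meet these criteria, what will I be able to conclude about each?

A fourfold rise that disappears with amanitin would be hard to explain with maternal RNA. Ribosomal depletion avoids mistaking polyadenylation for synthesis, and scaling to the spike-ins keeps maternal decay from making stable transcripts appear to rise. DNase treatment and the gene and readthrough filters deal with the obvious passengers. So I would trust that both sets of sequences are newly transcribed, although a few loci could supply most of either sum.

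That leaves whether the sequences deserve their names. RepeatMasker finds similarity to a consensus and passes on whatever classification that consensus carries. TEtranscripts and DESeq2 inherit the label, and my qPCR primers would be designed from the same sequences. All three could agree perfectly about a misclassified repeat.

For hAT this worries me very little. Zebrafish has abundant hAT families, including ones with recognizable transposases, terminal inverted repeats and the expected 8 bp target duplications. Ambiguous reads should mostly move between related copies and stay within the total.

Mutator is less secure. It was defined in maize, and although relatives occur in animals, I cannot assume that every zebrafish entry with that name has a diagnostic transposase behind it. A short nonautonomous repeat might have been assigned from its ends and a roughly 9 bp duplication alone. Using the zebrafish library removes the risk of stray matches to plant sequences, and dropping weak hits removes most chance matches. But a high score only shows that a copy resembles its consensus, and merging fragments cannot correct the classification either. If the category is small, one doubtful family could produce the entire result.

I will therefore conclude with good confidence that some hAT sequences are zygotically transcribed, without implying transposition or activation of the whole superfamily. For Mutator, I can say only that repeats annotated as Mutator are zygotically transcribed. Before dropping that qualification, I will check whether the families supplying the reads encode a Mutator-type transposase or share their termini with an element that does.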